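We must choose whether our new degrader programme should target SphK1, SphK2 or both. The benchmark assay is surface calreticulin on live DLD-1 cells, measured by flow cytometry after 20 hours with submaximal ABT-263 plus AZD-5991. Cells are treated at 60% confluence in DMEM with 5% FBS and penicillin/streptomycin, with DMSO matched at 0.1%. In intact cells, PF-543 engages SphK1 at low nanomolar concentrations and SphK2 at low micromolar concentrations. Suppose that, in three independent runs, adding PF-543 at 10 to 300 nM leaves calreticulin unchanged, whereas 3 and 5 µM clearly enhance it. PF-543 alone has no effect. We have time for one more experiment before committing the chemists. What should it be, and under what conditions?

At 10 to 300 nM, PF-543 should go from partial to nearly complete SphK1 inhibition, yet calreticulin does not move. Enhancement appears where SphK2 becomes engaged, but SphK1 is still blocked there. Before crediting SphK2, I should ask whether blocking SphK1 actually deprives these cells of its product. The enzyme makes sphingosine-1-phosphate (S1P), and serum contains S1P, which can act on surface receptors and enter cells. In 5% FBS, SphK1 could be fully inhibited while the medium makes up the loss. A knockout in that medium would face the same risk.

Your flat nanomolar response therefore leaves the isoform open. I cannot work out from these facts whether serum supplies enough to matter, but removing its lipids tests that directly.

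I would repeat the PF-543 titration in 5% delipidated FBS, with ordinary FBS alongside. Plate as usual, rinse, and treat for 20 hours with and without the BH3 mimetics. Make 100 nM the main comparison and treat 5 µM as nonselective. Delipidation may sensitise the cells, so include a lower stimulus dose to keep the response submaximal, and calculate enhancement within each medium.

If 100 nM now enhances calreticulin, SphK1 inhibition is sufficient under those conditions and SphK1 becomes the lead target. If micromolar doses are still needed, SphK2 or an off-target action gains weight. I am confident this is the right next experiment, though a positive result would not prove that S1P was the masking lipid.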